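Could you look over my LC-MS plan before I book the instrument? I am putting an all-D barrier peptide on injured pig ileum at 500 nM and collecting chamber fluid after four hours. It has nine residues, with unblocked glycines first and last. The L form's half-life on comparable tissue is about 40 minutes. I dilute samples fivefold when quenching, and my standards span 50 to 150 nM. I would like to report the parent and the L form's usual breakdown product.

Extend your standards downward first, because they assume that most of the dose survives. Glycine has no D form, and brush-border peptidases can remove it even beside D-residues.

Budget for only twice the L half-life, or 80 minutes. The surviving fraction is 2^(−240/80), about 12%, which puts roughly 12 nM in your quenched vial. Half-lives of 40 and 160 minutes would give about 2 and 35 nM. All three fall below your lowest standard, so calibrate from 1 to 150 nM and verify sensitivity in quenched chamber fluid.

Next, widen your product list to include loss of the N-terminal glycine, the C-terminal glycine and both. The L form's usual product may be a minor one for the analog.

Finally, run a pilot with collections at 0, 20, 40, 80, 120 and 160 minutes. Regress ln(concentration) on time and, if the plot is straight, take −0.693/slope as the half-life. Look for fragments rising as the parent falls. Findings differ between labs, so let this pilot overrule my provisional factor of two.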